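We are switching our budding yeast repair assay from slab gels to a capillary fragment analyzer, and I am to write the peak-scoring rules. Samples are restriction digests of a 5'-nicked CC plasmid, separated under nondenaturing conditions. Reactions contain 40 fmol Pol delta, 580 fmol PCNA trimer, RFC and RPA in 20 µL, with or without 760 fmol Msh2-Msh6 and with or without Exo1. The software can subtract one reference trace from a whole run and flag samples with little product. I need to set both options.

What catches my eye is 760 fmol Msh2-Msh6 against 580 fmol PCNA, a ratio of about 1.3. That slight excess should almost abolish Pol delta strand displacement. The effect works through PCNA interaction and does not require mispair binding, and changing the detector will not alter it. I expect product peaks from the polymerase mix, next to none with Msh2-Msh6, and peaks again when Exo1 is also present.

The obvious reference, the polymerase-only trace, would thus remove signal that is absent from the complete reaction. I will use the sample containing Msh2-Msh6 without Exo1 as the reference for nuclease activity. I will also exempt it from the low-product flag, provided its unrepaired DNA peak is present. To validate that, I will add a sample with PCNA above Msh2-Msh6, where product should reappear.

Displacement leaves a flap on one fragment, slowing it on a gel while its partner runs normally. I cannot assume the same shift in a capillary, so I will locate it by running the polymerase-only digest both ways. Then I can export total cut DNA and mature product separately.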